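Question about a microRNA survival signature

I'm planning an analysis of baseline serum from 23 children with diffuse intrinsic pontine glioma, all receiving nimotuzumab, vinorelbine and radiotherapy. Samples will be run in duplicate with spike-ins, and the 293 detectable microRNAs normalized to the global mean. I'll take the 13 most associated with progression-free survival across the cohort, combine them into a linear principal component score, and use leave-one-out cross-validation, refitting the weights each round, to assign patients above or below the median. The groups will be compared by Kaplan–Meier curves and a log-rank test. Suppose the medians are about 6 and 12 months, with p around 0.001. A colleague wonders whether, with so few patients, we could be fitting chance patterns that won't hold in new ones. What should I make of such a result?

The colleague's concern turns on whether each left-out patient is really unseen. Here the 13 microRNAs are chosen using all 23 outcomes, and only their weights are refitted. Every patient has therefore helped to select the markers later used to predict that same patient's progression.

This leak is large enough to explain the whole result. Among 293 microRNAs unrelated to outcome, roughly 15 would be expected to reach p below 0.05. The best 13 will all follow the same survival times by construction, so their first principal component combines those chance associations into an apparently strong predictor. Dropping one patient barely changes the weights. Duplicates, spike-ins and normalization improve the measurements but do nothing about this selection bias, and the ordinary log-rank p-value does not account for it.

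Medians of 6 and 12 months with p around 0.001 could therefore readily arise from noise, and should not be taken as evidence of a prognostic signature. The separation will probably shrink greatly or vanish in new patients, although a real signal is not excluded. The analysis should repeat microRNA selection, component fitting and choice of threshold within each fold, using only the 22 training patients. Significance should then come from permuting the survival times together with their censoring indicators, perhaps 1,000 times or more, and rerunning the entire procedure each time. Any separation that survives would justify testing a locked signature in an independent cohort.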